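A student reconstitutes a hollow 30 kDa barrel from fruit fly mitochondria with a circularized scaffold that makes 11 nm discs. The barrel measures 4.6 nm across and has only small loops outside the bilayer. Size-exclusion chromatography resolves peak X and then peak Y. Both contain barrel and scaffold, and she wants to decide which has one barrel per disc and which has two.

Question 1. How much lipid remains in each kind of disc?

Answer. Use N = 2(A − nP)/a for n barrels. The bilayer is about 2 nm narrower than the disc, so its area A is 63.6 nm². Each footprint P, counting the pore, is 16.6 nm², and each lipid occupies a = 0.6 nm². One barrel leaves around 155 lipids, and two leave at most about 100.

Question 2. Which peak probably holds two barrels?

Answer. Peak Y is the better candidate. Choosing X assumes that protein simply adds size, but within an unstretchable belt it substitutes for lipid. A 9.2 nm pair in a 9 nm bilayer should make a compact oval. Such reversals have little direct documentation, so the assignment needs testing.

Question 3. Would matching Y to a one-barrel disc with a 9 nm scaffold be a good test?

Answer. No, because those particles can co-elute despite differing in copy number. She should image X and Y separately by cryo-EM and count barrels, then confirm that doubling the barrel-to-scaffold molar ratio on a calibrated gel agrees.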